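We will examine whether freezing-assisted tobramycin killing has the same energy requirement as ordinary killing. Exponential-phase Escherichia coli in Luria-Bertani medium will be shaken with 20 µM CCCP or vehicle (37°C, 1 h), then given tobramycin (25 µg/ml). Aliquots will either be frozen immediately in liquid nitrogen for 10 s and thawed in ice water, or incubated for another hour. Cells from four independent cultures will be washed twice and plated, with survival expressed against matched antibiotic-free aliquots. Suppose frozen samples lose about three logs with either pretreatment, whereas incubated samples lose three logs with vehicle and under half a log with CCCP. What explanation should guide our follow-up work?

Ordinary tobramycin uptake depends on the proton motive force, which CCCP dissipates, so my first question is whether 20 µM does enough in rich medium. The incubated samples answer that, since killing falls from three logs to under half a log. Some potential may remain, and slowed growth may contribute to the protection, but the frozen cells entered the nitrogen in that same protected state. If their killing had the same requirement, I would expect substantial rescue.

Could the loss be simple freezing injury, perhaps worsened by CCCP? The matched antibiotic-free aliquots experience both, so the three logs represent additional, tobramycin-dependent killing.

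I also wonder about drug carried onto the plates, where cells recover from CCCP. The incubated CCCP samples had the same drug and washes and mostly survived, so ordinary carryover is far too small to explain the result. Drug that entered during freezing and thawing may well finish its work after energy returns, but that still means freezing bypassed the usual entry step.

I would therefore work on the explanation that freezing and thawing let tobramycin in by a route largely independent of the proton motive force, unlike ordinary uptake. The likeliest basis is a transient increase in inner membrane permeability, through either bilayer damage or opening of mechanosensitive channels such as MscL, which these survival data cannot distinguish. I would next measure cell-associated tobramycin after freezing with and without CCCP, check membrane permeability, and compare channel deletion strains with their complemented counterparts.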